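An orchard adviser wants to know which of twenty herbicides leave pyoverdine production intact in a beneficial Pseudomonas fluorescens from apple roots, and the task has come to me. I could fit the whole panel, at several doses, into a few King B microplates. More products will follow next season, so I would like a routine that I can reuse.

The obvious routine is to screen once and pursue only the hits, which leaves the adviser's real interest, the negatives, resting on one growth condition. That is unsafe for plasticizers in at least one Pseudomonas aeruginosa strain. Some appear inactive in King B wells, yet at 1 mM they depress pyoverdine by something like 20–80% in M9 succinate flasks. I cannot assume the same of herbicides in my organism, so I need to find out.

Each negative I might recommend gets retested at its highest screened dose in M9 succinate, shaken as 5 mL in a 50 mL Erlenmeyer flask. That costs a flask per culture, but changing the medium within plates might still miss an effect. I will compare supernatant A405 over culture A580 with solvent-matched cultures, checking the raw absorbances and herbicide-only blanks for interference.

A reduction would tell me nothing definite about lower doses, which would need their own flasks. For products that remain negative, I will tell the adviser that no effect was detectable at that dose in M9 succinate flasks. I am putting the glassware into this season's budget.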